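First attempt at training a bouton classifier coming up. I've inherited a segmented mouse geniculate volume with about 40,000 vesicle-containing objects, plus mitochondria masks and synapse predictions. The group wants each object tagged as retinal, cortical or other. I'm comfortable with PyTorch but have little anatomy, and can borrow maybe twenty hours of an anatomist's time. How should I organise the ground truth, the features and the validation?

Start with gradient boosted trees, and try a 3D network only if they fall short.

1. Spend two anatomist hours defining classes, twelve labelling roughly 600 objects, and six on a random test set. Allow "unsure" and "bad segmentation", and stratify training examples by size to capture enough retinal boutons.
2. Use volume, incoming and outgoing synapse counts, target calibre, mitochondrial count and mitochondrial brightness relative to neighbours. Retinal boutons have pale mitochondria and are often large, while cortical ones are small with dark mitochondria or none. Add vesicle shape if resolvable, to separate inhibitory profiles.
3. Interneuron dendritic terminals (F2 boutons) can also be large with pale mitochondria. This varies between preparations, so check retinal candidates while labelling: incoming synapses or an interneuron parent mean "other".
4. Split by parent axon, or spatial block, to prevent leakage. Report precision and recall per class.
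5. Check that boutons sharing an axon agree, and flag uncertain predictions. Expect most confusion between cortical and small brainstem terminals.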